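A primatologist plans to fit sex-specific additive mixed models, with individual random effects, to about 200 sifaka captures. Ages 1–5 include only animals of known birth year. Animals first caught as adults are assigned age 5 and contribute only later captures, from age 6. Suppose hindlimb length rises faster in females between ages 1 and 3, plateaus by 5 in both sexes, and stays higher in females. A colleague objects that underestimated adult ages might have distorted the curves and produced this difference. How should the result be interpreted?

I'll follow a hindlimb measurement from capture to curve. If it comes from an animal of known birth year, it lands at the right age, and only these animals supply ages 1 to 5. If the animal was first caught as an adult, its first measurement is left out and later ones land at 6 or above. Its age could be many years too low, but once growth has stopped, a twelve-year-old plotted at 6 contributes the same length either way. The error slides points along a flat line and cannot move them into the juvenile range or the other sex.

Could those points still pull on the juvenile curve through the smoother? They might nudge the bend near 5 if adult-caught animals differed in size, but individual random effects absorb some of that, and known-age animals anchor ages 1 to 3. Manufacturing the difference would take substantial, sex-specific change in adult limb length, which is implausible after the growth plates close.

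I would therefore accept the result: female hindlimbs grow faster between 1 and 3, both sexes level off by about 5, and females remain longer-limbed. Underestimated ages would matter for claims about ageing, but they do not explain this pattern.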